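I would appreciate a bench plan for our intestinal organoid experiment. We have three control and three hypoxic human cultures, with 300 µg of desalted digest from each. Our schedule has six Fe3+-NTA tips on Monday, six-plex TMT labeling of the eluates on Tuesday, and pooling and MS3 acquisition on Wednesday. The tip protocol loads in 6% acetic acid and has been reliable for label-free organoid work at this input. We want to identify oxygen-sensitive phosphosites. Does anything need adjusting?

Your enrichment can stay as it is. TMT becomes a concern for capture when it is attached beforehand, because labeled phosphopeptides can wash through Fe3+-NTA in 6% acetic acid. That order of work calls for 0.5% acetic acid and a new recovery measurement. On Monday your peptides will still be unlabeled, so your experience with these tips applies directly.

1. Set aside a small, equal amount of each digest for total protein measurements. Hypoxia changes protein abundance, which you will need to account for.
2. Charge six tips from the same resin batch and equilibrate them in your usual 6% buffer. Load equal peptide amounts.
3. Wash and elute according to your protocol, alternating control and hypoxic samples. Consistency matters most here, since the samples are still separate and differences between tips will appear in the final ratios.
4. Desalt each eluate thoroughly and dry it. Leftover acid or ammonium salts can interfere with labeling.
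5. On Tuesday, redissolve the peptides in an amine-compatible labeling buffer, such as HEPES at pH 8.5, and verify the pH. Add each TMT reagent in anhydrous acetonitrile at your kit's recommended amount, and leave it for an hour at room temperature.
6. Check labeling completeness on a small portion, and relabel if necessary. Then quench with hydroxylamine for 15 minutes.
7. On Wednesday, combine equal fractions of the six reactions. Acidify, evaporate the acetonitrile, desalt and acquire your MS3 data.
8. Filter for confident identification, site localization and adequate reporter signal. Normalize the channels, compare the groups with correction for multiple testing, and interpret each site alongside its protein's abundance.

Your usual input is appropriate, and the schedule needs no extra day for buffer testing.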